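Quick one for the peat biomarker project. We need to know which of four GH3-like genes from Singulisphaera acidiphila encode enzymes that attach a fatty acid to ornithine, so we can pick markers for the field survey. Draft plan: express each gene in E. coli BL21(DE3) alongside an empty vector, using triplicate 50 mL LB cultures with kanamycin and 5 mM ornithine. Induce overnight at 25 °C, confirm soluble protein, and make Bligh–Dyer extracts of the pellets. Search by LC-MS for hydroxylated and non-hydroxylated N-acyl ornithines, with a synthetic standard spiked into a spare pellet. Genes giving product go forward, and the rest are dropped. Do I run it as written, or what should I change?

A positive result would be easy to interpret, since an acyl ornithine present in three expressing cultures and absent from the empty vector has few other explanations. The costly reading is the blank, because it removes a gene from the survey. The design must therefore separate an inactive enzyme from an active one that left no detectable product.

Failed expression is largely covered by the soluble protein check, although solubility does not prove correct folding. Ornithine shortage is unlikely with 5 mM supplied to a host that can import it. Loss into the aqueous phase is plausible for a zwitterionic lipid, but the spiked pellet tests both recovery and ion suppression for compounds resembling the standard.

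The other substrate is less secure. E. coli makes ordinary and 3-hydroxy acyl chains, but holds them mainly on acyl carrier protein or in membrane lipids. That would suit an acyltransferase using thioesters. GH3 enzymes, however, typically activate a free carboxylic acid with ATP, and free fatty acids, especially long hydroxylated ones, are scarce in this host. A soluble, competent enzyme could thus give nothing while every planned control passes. There are only four candidates, so testing each with a known substrate supply is little extra work. Where could that supply be assured? Fatty acid added to a culture is largely converted to CoA esters during import, which leaves the same doubt over a blank. A cell-free extract removes the uptake step, and its ATP, magnesium and ornithine can be set directly.

The preferred chain cannot be reasoned out. The experimental record for these enzymes is thin, but it indicates that non-hydroxylated acids can give much stronger signals than the 3-hydroxy acid found in the finished lipid. One extra tube per candidate will reveal whether that applies here.

Keep the expression strains, but move the deciding test into lysate, since intact cells may hide an active enzyme. Supply ornithine, 5–10 mM ATP, 10 mM MgCl₂ and free palmitate sonicated with Triton X-100, with 3-hydroxypalmitate in a separate reaction. Incubate in Tris at pH 8 for 30–60 minutes at 30 °C, then extract and compare with empty-vector lysate by LC-MS. Drop no gene before it has had this test.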